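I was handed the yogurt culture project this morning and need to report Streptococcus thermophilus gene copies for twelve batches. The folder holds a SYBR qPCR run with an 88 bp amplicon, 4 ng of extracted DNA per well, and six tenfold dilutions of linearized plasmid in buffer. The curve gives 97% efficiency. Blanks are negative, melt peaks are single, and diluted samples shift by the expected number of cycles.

Most people would begin by interpolating from the plasmid curve, and I see no reason to do otherwise. I would hesitate with a product of roughly 350–720 bp, where standards holding very little total DNA can amplify worse than samples and inflate the counts. That calls for carrier DNA in the master mix. My product is only 88 bp, and short amplicons gain little from carrier. I will calculate copies as 10^((Cq − intercept)/slope), confirm that each batch lies within the standards, and scale for dilution, extraction volume and yogurt mass.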